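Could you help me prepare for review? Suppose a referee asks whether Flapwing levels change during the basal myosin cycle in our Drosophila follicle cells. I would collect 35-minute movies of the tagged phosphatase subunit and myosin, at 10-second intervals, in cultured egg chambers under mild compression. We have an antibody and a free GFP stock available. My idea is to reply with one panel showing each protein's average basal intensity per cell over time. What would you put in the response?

Build the response around a trace from the myosin patch. Your proposed panel would suggest that Flapwing is steady, when at the patch it climbs and drops with every myosin cycle, roughly a minute late. The cell average stays close to flat, presumably because the surrounding basal surface is depleted as the patch fills.

The first panel should show where you measured. Stabilize each cell on its centroid and make a time-averaged myosin image. Try a square lying within the half-maximum boundary of the brightest medial accumulation, and keep it at that place in the cell throughout the movie.

The second panel matters most. Plot myosin and Flapwing from the square, and directly below, plot both from the entire basal outline on matching axes. The referee can then see the local oscillation and the level average in the same cell. Put a range of square sizes in the supplement.

The third panel gives the timing. I would correct for photobleaching, express each trace relative to its mean, and use the first nonzero-lag peak of the autocorrelation as the period. Plot corr[myosin(t), Flapwing(t + τ)] for the square and mark its maximum. State in the legend that positive τ means Flapwing lags. At your interval, look for the peak around six frames.

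The fourth panel holds the controls. Film the free GFP stock and treat it the same way, to test whether contraction or focal shifts can mimic the signal. Use your antibody to compare the stained and tagged distributions at low, rising and peak myosin.

The fifth panel sets your wording. Compare the integrated signal gained in the patch with that lost from the basal surface outside it. Roughly equal amounts justify saying that Flapwing redistributes. With any other outcome, say that it becomes locally enriched.

Send those five panels, and answer the question about timing from the patch trace.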